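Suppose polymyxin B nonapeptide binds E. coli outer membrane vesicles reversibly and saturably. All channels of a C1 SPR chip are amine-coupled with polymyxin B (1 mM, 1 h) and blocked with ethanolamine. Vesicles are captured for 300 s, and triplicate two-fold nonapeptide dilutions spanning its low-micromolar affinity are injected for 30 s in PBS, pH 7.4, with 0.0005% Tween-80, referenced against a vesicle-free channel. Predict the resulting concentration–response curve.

SPR responds to mass near the surface, so nonapeptide binding to captured vesicles raises the signal in proportion to the sites occupied. The vesicle-free channel removes the bulk refractive index change.

Could the peptide also stick to the chip? To distort the curve, that binding would have to be substantial and differ between channels, for instance because vesicles cover surface that stays exposed in the reference. However, C1 is flat, with no dextran layer to accumulate a cationic peptide. Coupling and ethanolamine blocking consume many of its carboxyl groups, and the attached polymyxin B adds positive charge that disfavours nonapeptide binding. The salt in PBS screens residual attraction, while the peptide lacks polymyxin's fatty tail and has little tendency to stick hydrophobically. Any remaining adsorption should be small and mostly subtracted by the identically treated reference.

The referenced response will therefore rise almost proportionally at the lowest concentrations, reach half its maximum in the low-micromolar range, and level off as vesicle sites fill. Provided the injections approach steady state, it will approximate R = Rmax × C/(KD + C), where KD is the apparent affinity and Rmax scales with the amount of vesicle captured. Expect a saturating curve, roughly hyperbolic on a linear concentration axis and sigmoidal on a logarithmic one.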